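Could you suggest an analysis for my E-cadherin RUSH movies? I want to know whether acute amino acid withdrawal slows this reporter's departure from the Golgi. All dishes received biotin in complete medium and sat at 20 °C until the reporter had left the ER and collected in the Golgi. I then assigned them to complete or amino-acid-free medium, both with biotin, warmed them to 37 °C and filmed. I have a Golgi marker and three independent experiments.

RUSH curves arise when biotin unhooks a cargo and the cell then moves it. A treatment present during unhooking can therefore mimic slow transport, which would call for another release system and an endogenous cargo. Your reporter was already free and in the Golgi before the media differed, so the usual analysis applies.

Outline the Golgi with your marker, correct for background and bleaching, and normalize to intensity at warming. Fit each decay, then report the withdrawn-to-fed half-time ratio for E-cadherin, with a confidence interval across experiments.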